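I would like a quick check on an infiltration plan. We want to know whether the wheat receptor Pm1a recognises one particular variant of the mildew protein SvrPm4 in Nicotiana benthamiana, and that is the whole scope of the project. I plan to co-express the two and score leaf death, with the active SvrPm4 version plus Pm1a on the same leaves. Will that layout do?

Yes, it will. Pairing a candidate with a receptor can mislead when you are explaining mapped virulence and the known trigger lies elsewhere, intact and expressed in virulent and avirulent strains alike. The candidate might then be a suppressor, visible only with the trigger added. You are asking only about recognition, which co-expression tests directly, and active SvrPm4 does trigger death with Pm1a in these leaves. Include each construct alone, and check protein accumulation before interpreting a negative. Go ahead with the pairs, and score Pm1a-dependent death as recognition.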